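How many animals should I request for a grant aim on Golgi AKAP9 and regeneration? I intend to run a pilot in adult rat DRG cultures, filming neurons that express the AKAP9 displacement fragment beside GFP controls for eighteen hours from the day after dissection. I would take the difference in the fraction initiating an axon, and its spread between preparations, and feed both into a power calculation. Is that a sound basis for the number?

Fix the pilot before doing the arithmetic. The fragment lowers long-term viability in these neurons enough to undermine a movie that long. Dying cells counted as non-initiators would inflate your effect, and you could request too few animals. Simply discarding them could leave you very little to score. The fragment belongs in short experiments on healthy cells, so base the pilot on CRISPR knockout.

1. Nucleofect each fresh preparation with membrane GFP and BFP-marked Cas9 carrying either an AKAP9 guide or a non-targeting guide. Use 0.5–1 µg per plasmid, with equal totals of no more than 2 µg. The control accounts for growth effects of the plasmid.
2. Verify depletion on sister coverslips with AKAP9 and GM130 staining at 48 hours. Add a 24–30 hour stain before trusting failures in that period, when axons usually begin but depletion is uncertain.
3. Record for 10–24 hours at a time, such as 24–40 and 48–64 hours after injury, at 10–20 minute intervals and 20–50 ms exposures.
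4. Working blind, divide the number that initiate by the number of living, initially axonless neurons. List deaths separately.
5. Compare survival of the same marked cells from 24 hours until a day after the endpoint.
6. Check any defect with an independent guide.
7. Calculate the control-minus-knockout difference for each rat. Use the standard deviation of those differences, and a conservative effect size, in a paired power calculation.

Say in the grant that knockout supports imaging to 64 hours, but do not promise better survival, which has not been demonstrated. The harm could stem from the fragment or from the absence of Golgi AKAP9, and in the second case knockout may just push it later. Step 5 detects excess death without explaining it.

Set your animal number from this pilot only if depletion is confirmed, controls grow axons and knockouts survive equally well. Otherwise, request a smaller feasibility study first.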